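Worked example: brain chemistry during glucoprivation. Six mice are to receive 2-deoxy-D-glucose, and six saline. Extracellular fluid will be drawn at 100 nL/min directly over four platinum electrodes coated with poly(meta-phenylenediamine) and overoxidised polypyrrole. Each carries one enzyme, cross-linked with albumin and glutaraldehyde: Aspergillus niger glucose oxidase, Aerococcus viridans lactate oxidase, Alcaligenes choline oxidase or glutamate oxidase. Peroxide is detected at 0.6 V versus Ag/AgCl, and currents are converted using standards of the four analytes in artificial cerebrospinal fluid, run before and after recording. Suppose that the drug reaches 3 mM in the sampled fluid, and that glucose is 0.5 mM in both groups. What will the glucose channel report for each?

The channel will report about 0.5 mM in the saline mice, but a falsely high value in the treated mice, very roughly 0.8 to 1.3 mM.

Aspergillus niger glucose oxidase is selective for glucose over most sugars, but it also oxidises 2-deoxy-D-glucose, at roughly a tenth to a quarter of the rate depending on conditions. Here the drug is six times as concentrated as glucose, so 3 mM adds something like 0.3 to 0.8 mM of apparent glucose. The exact amount depends on enzyme loading and diffusion through the coating.

The polymer layers cannot prevent this. They keep interferents such as ascorbate away from the platinum, whereas the drug generates real peroxide in the enzyme layer. Calibration will not reveal the error because the standards contain no drug, and only the treated group is affected.

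Glucoprivation would thus appear to raise brain glucose when it is actually unchanged. To obtain the true value, measure glucose in collected fluid by a method that separates the two sugars, such as liquid chromatography with mass spectrometry.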